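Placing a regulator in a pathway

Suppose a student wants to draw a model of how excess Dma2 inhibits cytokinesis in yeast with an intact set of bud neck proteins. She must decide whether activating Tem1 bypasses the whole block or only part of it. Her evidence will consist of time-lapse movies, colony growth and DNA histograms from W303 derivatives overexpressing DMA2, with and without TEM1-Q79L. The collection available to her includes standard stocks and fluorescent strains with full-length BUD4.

Most people would film the fluorescent strains, take histograms from the standard stocks, and merge the findings. The resulting model would show a complete bypass that the filmed cells never achieve. Standard W303 carries truncated bud4, and TEM1-Q79L fully restores division by cytometry only with that allele. With full-length BUD4, most cells clear septins and constrict their rings, and cultures proliferate, yet division is not fully restored.

Because the model concerns intact neck proteins, the student should use repaired BUD4 throughout. After confirming the allele, she should grow the filmed strain and matching wild-type and DMA2-only controls in raffinose and arrest them in G1. She then adds 1% galactose, releases them 30 minutes later into raffinose plus galactose at 30 °C, and follows the return of the 1C peak. If it stays low, wall digestion will show whether the cells are merely attached.

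Septin clearance, constriction, division and growth each receive a separate score. Where constriction recovers without a normal 1C peak, she should draw a partial bypass, with active Tem1 restoring events through constriction.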